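A worm's minute-long roaming bout can be scored as many bouts lasting seconds. Software that presumes Gaussian variation cannot shrug off a stray measurement, so it invents a change of behaviour.

Brain scans split into too few networks show dense, inconsistent connections, probably because separate signals must share one time course. Both fits make up for a restriction elsewhere.

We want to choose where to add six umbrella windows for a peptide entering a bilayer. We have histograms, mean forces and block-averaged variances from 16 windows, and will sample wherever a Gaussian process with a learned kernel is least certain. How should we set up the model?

Ready-made error estimates invite us to lock part of the model, leaving any shortfall to the unlocked part.

| Case | Locked | Left out | Consequence |
|---|---|---|---|
| Worm | Tail shape | Outliers | False switches |
| Brain | Network count | Distinct signals | Probably false links |
| Peptide | Noise at sampling variance | Kernel mismatch | Short length scale |

A collapsed length scale inflates uncertainty between observations, so we could waste windows on gaps that are already well constrained.

Infer the noise while learning the kernel. Give histogram values one unknown variance and forces another, with priors extending well beyond the block estimates. Sample these with the amplitude and length scale. Then place windows using the total uncertainty: the average conditional covariance plus the covariance of the predicted means across draws.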